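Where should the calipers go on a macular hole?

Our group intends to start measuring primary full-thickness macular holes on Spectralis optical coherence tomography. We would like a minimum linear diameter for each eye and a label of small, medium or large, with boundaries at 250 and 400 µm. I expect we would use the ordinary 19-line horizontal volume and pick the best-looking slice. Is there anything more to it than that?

**Best answer**

Each slice is a single cut through an opening that may be oval, so the diameter you get depends on where the cut passes. A hole's widest direction is more than 15° off horizontal about three times in four, and widely spaced lines can also straddle its center. That probably explains why your volume will read about 50 µm smaller, on average, than a radial scan. Expect about a fifth of your labels to differ between the two.

Change the acquisition, as follows.

1. Take 24 radial sections, moving the pattern's center onto the hole yourself.
2. Look through them all and select the one where the hole is widest.
3. In that section, set the calipers across the narrowest gap, parallel to the pigment epithelium. Stay clear of any operculum.
4. Save the scan mode beside the number.

Keep the horizontal values for any protocol that demands them, or for comparison with trials or guidelines based on them. For the in-house grouping you describe, assign your labels from the radial measurement.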